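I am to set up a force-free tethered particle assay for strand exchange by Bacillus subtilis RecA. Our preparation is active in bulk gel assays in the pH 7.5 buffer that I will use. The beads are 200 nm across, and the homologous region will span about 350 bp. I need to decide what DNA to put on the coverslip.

The obvious worry is inactive protein, but its bulk activity in this buffer disposes of that.

What changes is that the partner becomes a short molecule fixed to a surface. If it is also completely paired, a reaction that works in a tube can nearly vanish, probably because the incoming strand struggles to gain entry. This happens with E. coli RecA on blunt targets at pH 7.5. For my protein it is only a suspicion, but an ordinary PCR product might make me abandon a workable assay.

With the E. coli enzyme, single-stranded tails raise stable tethering to about 10–20% of encounters. I'll therefore anchor a strand fully complementary to the invader, cover its middle with an outgoing strand that leaves 35–40 nucleotides bare at each end, and gel-purify the hybrid. I'll test it alongside a blunt version, each with and without protein. If the same limitation applies, the tailed target should give clearly more protein-dependent tethers.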